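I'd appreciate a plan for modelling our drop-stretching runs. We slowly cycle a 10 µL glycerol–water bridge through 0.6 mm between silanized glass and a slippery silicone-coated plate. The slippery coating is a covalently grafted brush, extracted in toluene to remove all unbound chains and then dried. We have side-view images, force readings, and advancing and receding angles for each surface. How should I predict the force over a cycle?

Use the ordinary contact angle hysteresis model with the angles you already have. Those angles can fail when a slippery plate holds free oil, which travels along the bridge and forms a pinning ridge on the opposite solid. Your coating is grafted and its unbound chains have been removed, so there is no oil reservoir to supply a ridge.

1. Measure the surface tension γ of your glycerol–water mixture by pendant drop. Use that value directly.

2. Extract the contact angle and radius at each plate from the images. Take the starting radii and the volume from the first frame, and check that the volume stays steady, since this mixture can gain or lose water.

3. At each height, solve the Young–Laplace equation at fixed volume. Include gravity if the profile sags noticeably.

4. Treat each contact line separately. Hold its radius fixed while its angle lies between that surface's receding and advancing values. When the angle reaches either limit, hold the angle there and let the radius change. Pin the line again when its motion would reverse.

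5. Calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), where R and θ are the contact radius and angle at the sensor's plate, and R₁ and R₂ are the signed principal curvature radii there. Negative values mean attraction.

6. Compare the predicted force, angles and radii with your records in both directions. Run the model through several cycles, because the first can depend on how the drop was placed.

Expect the glass angle to remain within its measured dry range, with a plateau wherever its contact line advances or recedes. If the brush has lower hysteresis, that end will probably move more readily, and a short stroke may leave the glass end pinned throughout. The standard model already accounts for this. If agreement is poor, check volume, plate alignment and the image baseline first.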